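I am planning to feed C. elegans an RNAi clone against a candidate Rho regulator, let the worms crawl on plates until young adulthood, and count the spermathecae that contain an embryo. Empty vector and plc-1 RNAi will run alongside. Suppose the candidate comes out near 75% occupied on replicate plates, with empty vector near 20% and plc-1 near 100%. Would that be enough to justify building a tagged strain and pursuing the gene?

A hasty reading of an occupancy screen goes wrong by throwing out the genes that look normal. Worms on gpb-2 RNAi, for instance, have an ordinary count after crawling freely, yet fail about half their transits when immobilized and filmed. Anyone who wants to exclude a gene therefore needs movies of ovulation first.

Your candidate would be at nearly four times the empty vector level, and your decision is whether to keep it. Raised occupancy is a workable basis for that choice, and it picks out real regulators such as kin-1, kin-2 and pde-6. A successful transit on film would not erase the retention you had already counted.

Run the experiment as you describe it. Use age-matched animals, score them without knowing the treatment, and divide occupied spermathecae by the total scored for each condition. Check that both controls fall where you expect and that the replicate plates agree. If the candidate is near 75%, call it a hit and start building the tagged strain.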